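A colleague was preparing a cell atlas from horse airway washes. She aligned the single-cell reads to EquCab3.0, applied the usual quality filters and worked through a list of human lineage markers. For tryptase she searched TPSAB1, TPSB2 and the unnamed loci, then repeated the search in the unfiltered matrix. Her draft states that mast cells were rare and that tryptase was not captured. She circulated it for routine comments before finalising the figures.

The statement about tryptase should wait. All of her searches assume that the gene has either the right name or no name. In EquCab3.0 it appears to carry the name RET, a problem reported for NCBI annotation release 103. Its counts may have been in her matrix throughout, and removing filters would do nothing to reveal them. I recommend the following revision.

1. Define the mast cell population by MS4A2, FCER1A, LTC4S, HPGDS and GATA2 together.
2. List the genes enriched in that population in descending order of fold change. Question any leading entry that makes little sense for a mast cell, and examine RET before the others.
3. Retrieve the protein for that entry from the reference actually used, and compare it with human tryptases by alignment. This is the essential addition to the draft. Tryptase is around 275 amino acids long, a quarter the length of the RET kinase. A convincing match also needs high homology and conservation of the catalytic histidine, aspartate and serine. Providers and releases differ, so nothing should be renamed without this check.
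4. Display the existing symbol with `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")`, and confirm that it marks the cells expressing MS4A2 and FCER1A.
5. If it passes, caption it "tryptase (annotated as RET)" and repair the mapping ahead of orthologue conversion and enrichment tests. The text should acknowledge that the assignment is indirect and does not resolve TPSAB1 from TPSB2.

The word "rare" also needs support from matched cytology, because mast cells and granulocytes are often underrepresented in sequenced equine lavage. For future samples, loading within an hour in medium with serum and RNase inhibitor might improve overall proportions. The evidence is thin, so she should check against stained slides and should not expect it to restore mast cells.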